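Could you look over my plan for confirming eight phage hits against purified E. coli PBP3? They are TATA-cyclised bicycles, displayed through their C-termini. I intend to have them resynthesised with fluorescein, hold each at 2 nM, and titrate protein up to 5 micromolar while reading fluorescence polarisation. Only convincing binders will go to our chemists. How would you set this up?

The natural first move is to put fluorescein where the phage was and discard whatever binds weakly. That can lose a good hit, because a low nanomolar PBP3 binder can look micromolar when labelled there, yet stay tight when labelled at the N-terminus. With only one peptide known to do this, I can't give you odds for your eight.

Start with all eight unlabelled. Measure them by surface plasmon resonance (SPR), or by competition polarisation if you have an established tracer, checking that a known binder displaces it dose-dependently. Send non-competing hits to SPR, as they could bind elsewhere. Try SPR also if the best values bunch together, because competition with roughly 10 nM PBP3 cannot rank low nanomolar binders.

For any hit you want as a tracer, make both terminal conjugates and run your titration on them together. Compare with the unlabelled value, overlooking modest differences between methods, and move or redesign any label that gives much weaker binding. Pass the tight unlabelled binders to your chemists, and drop those that remain weak by SPR.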